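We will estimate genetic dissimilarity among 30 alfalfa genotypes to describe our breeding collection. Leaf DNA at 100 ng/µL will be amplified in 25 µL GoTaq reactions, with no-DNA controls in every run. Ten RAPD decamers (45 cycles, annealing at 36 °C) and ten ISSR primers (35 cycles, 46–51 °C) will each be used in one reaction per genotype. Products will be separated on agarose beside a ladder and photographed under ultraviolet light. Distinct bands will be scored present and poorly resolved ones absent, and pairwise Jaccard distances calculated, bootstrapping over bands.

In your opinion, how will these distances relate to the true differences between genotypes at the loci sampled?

The distances will probably overestimate the true differences, especially between close relatives, and the order of similar distances will be unreliable.

Decamers annealing at 36 °C often bind imperfectly, so small differences in DNA quality or reaction conditions decide whether weaker products appear. ISSRs are steadier, but also vary. With one reaction per genotype and primer, a failed band looks exactly like a genetic absence, and scoring poorly resolved bands as absent adds further mismatches.

Even modest error matters here. As a rough illustration, if each real band is independently missed 10% of the time, two identical samples will show a Jaccard distance of about 0.18. That could swamp the contrasts among related genotypes, although strongly divergent groups may still emerge. No-DNA controls cannot reveal dropout, and bootstrapping resamples the same erroneous scores.

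Run each primer and genotype at least twice, including independent extractions for a subset. Keep only reproducible bands, code ambiguous ones as missing, and report the distance between replicates as your error floor.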